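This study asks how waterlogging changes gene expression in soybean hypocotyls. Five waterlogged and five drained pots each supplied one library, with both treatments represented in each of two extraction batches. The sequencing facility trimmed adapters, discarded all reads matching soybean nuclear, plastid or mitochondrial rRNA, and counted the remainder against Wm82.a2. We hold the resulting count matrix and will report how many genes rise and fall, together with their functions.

Totals based on Wm82.a2 can mislead when residual rRNA reaches the counting step. The annotation contains dozens of ribosomal DNA segments listed as genes, and a difference in rRNA content can carry them through ordinary filters as a block in one direction. Here, the reads that would feed those models were discarded before counting. They can contribute neither hits nor library size, so we will use the standard analysis.

1. We will keep one entry per locus and retain genes with at least ten counts in at least five libraries.

2. We will estimate size factors in DESeq2 and inspect a principal component plot of variance-stabilized counts for mislabeled or failed samples. Any exclusion will need a documented technical reason.

3. We will fit the raw counts with extraction batch and treatment as factors, treating the pot as the unit of replication. The contrast will be waterlogged against drained.

4. We will call a gene changed if its Benjamini–Hochberg adjusted P is at most 0.05 and its estimated difference is at least twofold.

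5. We will also require a mean of at least 5 RPKM in the higher group, which preserves genes that are silent under one treatment. RPKM will be 10^9 × count / (length in bases × mapped reads), using the mapped totals from the delivered data.

6. We will report the numbers of higher and lower genes directly. An excess in either direction will be interpreted as a feature of the mRNA response at these thresholds.

7. We will test each direction for functional enrichment, using genes that met the count and abundance requirements as the background and correcting for multiple testing. Ribosomal protein genes will remain in the analysis because they produce ordinary mRNAs.

The final report will include the complete results table, software versions and the facility's processing settings.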